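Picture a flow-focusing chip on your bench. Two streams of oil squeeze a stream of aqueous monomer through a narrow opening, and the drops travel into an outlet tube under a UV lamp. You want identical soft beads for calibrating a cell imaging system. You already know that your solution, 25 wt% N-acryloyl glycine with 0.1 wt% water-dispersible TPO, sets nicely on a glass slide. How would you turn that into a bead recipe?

Most of us would load the same solution and start the pumps. But a typical dispersible powder is one part TPO to nineteen parts surfactant. At the opening, interfacial tension pinches off drops while the oil tries to draw out a thread. Their contest is expressed by the capillary number, viscosity times velocity divided by tension. Add surfactant and that number climbs, though you never touched a pump. A tenth of a percent of powder can be enough to give you a jet and beads of all sizes. Your slide had no drops to form, so it told you nothing about this.

So use as little powder as will do the job, and let monomer and time finish the cure. Begin by keeping your 25 wt% monomer, because diluting it can stretch gelation from seconds to minutes. For this monomer, stay near pH 3 and leave calcium out.

Next, go to the photorheometer and cut the powder tenfold, then tenfold again, until you find the lowest reliable loading. Lacking those data, try 0.001 wt%. Ten milligrams of powder in ten grams of water makes your stock, and each gram of feed gets ten milligrams of it.

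Now buy time. You want ten film gel times or more, and twenty minutes is a sensible start. If the chip delivers 1.5 mL/h altogether, coil 0.5 mL of FEP tubing under the lamp. Then tune for steady dripping.

Finally, measure a hundred or so beads in oil, looking for a coefficient of variation below ten percent, and confirm conversion by infrared. Murky product needs longer light before more powder. Small, mismatched beads need less powder or gentler flow. Beads stuck together probably met while still liquid.

Do make those checks, because these amounts come from a coaxial device and the mechanism is inferred. A chip that admits a lot of oxygen may need more initiator.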